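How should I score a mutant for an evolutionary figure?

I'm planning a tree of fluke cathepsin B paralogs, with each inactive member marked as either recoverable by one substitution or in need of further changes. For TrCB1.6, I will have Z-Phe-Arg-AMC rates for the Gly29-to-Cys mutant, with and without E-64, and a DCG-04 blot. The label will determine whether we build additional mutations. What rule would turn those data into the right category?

Your figure depends on recognizing the rescue correctly, so add two samples: unmodified TrCB1.6, processed exactly like the mutant, and a pepsin-only mock. Assign the category from that comparison.

A rule requiring full inhibition and a probe band would put this protein in the wrong group and send you hunting for extra mutations. The cysteine mutant is active, but it doesn't label with DCG-04, and you should expect about a third of its rate to remain at 100 µM E-64.

It is also unstable, so slow handling could mislead you too. Activation peaks within five minutes, and assaying straight afterward, near pH 6, is the first thing to try. Put E-64 sensitivity in its own column beside the tree, measured against a vehicle control that has waited equally long.

An active parent means you need a new preparation before scoring. If the mutant cleaves and both controls sit at background, mark TrCB1.6 as recoverable by one substitution and skip the additional rescue constructs.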